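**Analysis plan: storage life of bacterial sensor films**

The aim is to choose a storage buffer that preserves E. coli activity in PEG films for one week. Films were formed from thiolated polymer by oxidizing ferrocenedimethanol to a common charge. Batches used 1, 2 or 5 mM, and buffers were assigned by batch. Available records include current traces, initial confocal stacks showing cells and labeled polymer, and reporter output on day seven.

We will first separate films by mediator concentration and establish how much gel and how many cells each held before storage. The shared charge does not make them equivalent. Little gel is expected at 1 mM, and 2 mM is marginal even with modest cell loading. Cells probably intercept the oxidant, so slow delivery can pass the full charge with few crosslinks. Pooling would risk blaming a buffer for losing cells that were never trapped.

For each concentration, we will display initial thickness and cell count alongside mean current density, calculated as Q/(area × time). Films lacking a continuous layer will be classed as fabrication failures without reference to their final signal. Images will decide this, because the 2 mM boundary is approximate and rests on one formulation.

Buffers will then be compared within a concentration, using day-seven output per initially trapped cell. Any buffer represented only by failed or marginal films will remain unranked. Replacement films will be made at 5 mM, with fixed settling and deposition times, and randomized across buffers. We will not substitute longer runs for adequate mediator.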